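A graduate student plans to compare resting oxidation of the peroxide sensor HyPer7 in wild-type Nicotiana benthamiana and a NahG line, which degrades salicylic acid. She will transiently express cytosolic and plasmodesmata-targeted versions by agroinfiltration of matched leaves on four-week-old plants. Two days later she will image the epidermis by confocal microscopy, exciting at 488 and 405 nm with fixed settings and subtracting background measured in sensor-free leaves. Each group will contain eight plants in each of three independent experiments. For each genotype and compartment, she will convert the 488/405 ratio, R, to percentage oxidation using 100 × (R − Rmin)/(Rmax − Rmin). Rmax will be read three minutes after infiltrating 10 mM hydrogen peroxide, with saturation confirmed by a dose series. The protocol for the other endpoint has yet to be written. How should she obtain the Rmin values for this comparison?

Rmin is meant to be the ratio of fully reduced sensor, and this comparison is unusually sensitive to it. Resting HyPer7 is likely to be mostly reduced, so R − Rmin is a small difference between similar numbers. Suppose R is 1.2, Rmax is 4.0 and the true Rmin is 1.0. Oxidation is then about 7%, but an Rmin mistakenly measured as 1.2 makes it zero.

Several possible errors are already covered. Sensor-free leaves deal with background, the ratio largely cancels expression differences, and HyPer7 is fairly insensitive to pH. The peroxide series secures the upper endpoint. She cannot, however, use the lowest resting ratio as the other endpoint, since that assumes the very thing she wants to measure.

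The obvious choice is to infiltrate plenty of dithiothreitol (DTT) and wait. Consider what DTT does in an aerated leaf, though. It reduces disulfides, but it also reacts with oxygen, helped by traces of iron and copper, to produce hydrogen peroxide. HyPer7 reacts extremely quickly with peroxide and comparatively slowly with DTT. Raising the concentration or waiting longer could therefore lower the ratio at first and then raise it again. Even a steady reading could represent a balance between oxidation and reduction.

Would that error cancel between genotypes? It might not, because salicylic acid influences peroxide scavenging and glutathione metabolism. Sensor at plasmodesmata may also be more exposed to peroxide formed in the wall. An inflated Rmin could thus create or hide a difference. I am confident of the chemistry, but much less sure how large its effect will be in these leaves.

The first question is therefore whether DTT lowers the ratio at all in each group. She should compare it with mock infiltration at a fixed delay for both sensors in both genotypes. An unchanged or higher ratio disqualifies it, however steady the reading, and success in wild type cannot vouch for NahG.

Where it fails, she needs a way to remove peroxide without flooding the leaf with thiol. Ascorbate peroxidase, co-expressed and targeted to the same compartment as the sensor, should do that. She should take Rmin from this tissue with no DTT added, once it reproducibly reads below a control without the enzyme. Her peroxide maximum must still come from tissue without the added peroxidase, which would blunt the response.

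Should NahG yield no valid floor by either route, she can put both genotypes on the wild-type endpoints for that compartment, as long as their maxima are similar, and state that the scale is referenced to wild type. I would trust a difference only if it also appears in the uncalibrated ratios.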